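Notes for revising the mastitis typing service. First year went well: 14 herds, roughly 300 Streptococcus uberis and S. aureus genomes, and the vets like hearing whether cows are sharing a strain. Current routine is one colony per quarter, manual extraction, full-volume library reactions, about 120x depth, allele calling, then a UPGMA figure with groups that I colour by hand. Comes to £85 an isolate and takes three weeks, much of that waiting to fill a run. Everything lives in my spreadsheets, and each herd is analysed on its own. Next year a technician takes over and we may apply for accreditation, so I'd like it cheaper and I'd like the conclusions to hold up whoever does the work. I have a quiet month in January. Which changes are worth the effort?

I'd spend January making the interpretation reproducible, then trim costs.

- Replace hand colouring with scripted single linkage clustering, using thresholds validated for each species and a borderline category. Check groups against a rooted neighbour joining tree, since cutoffs and UPGMA can pull in close but unlinked isolates. Confirm with whole-genome SNPs where they disagree or a herd decision depends on it.
- Move to one database with fixed scheme and software versions, so you can recognise strains common across herds.
- Write an SOP with QC limits, and have the technician repeat 20 to 30 isolates blind, as evidence towards ISO 17025.
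- Validate half-volume libraries and 50 to 60x depth, downsampling existing reads first. Lower depth only saves money with fuller runs or smaller flow cells, so share runs or get an outsourcing quote.

Keep manual extraction at this throughput. One colony is reasonable routinely, but sequence five from several quarters to check that your thresholds allow for variation within a cow.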